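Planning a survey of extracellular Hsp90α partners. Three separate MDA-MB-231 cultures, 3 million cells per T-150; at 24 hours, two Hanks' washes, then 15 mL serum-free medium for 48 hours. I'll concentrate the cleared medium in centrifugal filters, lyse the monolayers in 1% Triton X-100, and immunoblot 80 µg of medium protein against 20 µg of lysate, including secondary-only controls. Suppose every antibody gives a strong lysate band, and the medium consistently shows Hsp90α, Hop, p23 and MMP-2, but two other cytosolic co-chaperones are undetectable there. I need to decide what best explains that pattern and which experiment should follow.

My first thought is that 48 hours without serum will kill some cells, and even slight lysis can release detectable amounts of an abundant chaperone. Conditioned-medium blotting is best established for conventionally secreted proteins such as MMP-2, and it quietly relies on the intracellular pool contributing little. Hsp90α, Hop and p23 are mainly intracellular, so I can't assume that here.

However, leakage should release soluble cytosolic proteins roughly in proportion to their abundance. If just a tenth of my 80 µg of medium protein came from burst cells, that lane would contain about 8 µg of lysate, giving roughly 40% of each strong lysate band. The two missing co-chaperones should then be visible. Their absence limits leakage to a level that is unlikely to explain clear bands for the other three.

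Could those two have leaked and then disappeared? Both would have to be almost completely degraded, retained in debris or lost during concentration while Hop and p23 survived. That is possible but needs two selective losses, and filter passage is implausible if the smaller p23 is retained.

I therefore read the pattern as selective release of Hsp90α, Hop and p23 alongside secreted MMP-2, although it doesn't distinguish free from vesicle-borne protein or establish binding. Next I would immunoprecipitate Hsp90α from concentrated conditioned medium and blot for Hop, p23 and MMP-2, with input and matched IgG lanes, then confirm any association by a reciprocal MMP-2 pull-down.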